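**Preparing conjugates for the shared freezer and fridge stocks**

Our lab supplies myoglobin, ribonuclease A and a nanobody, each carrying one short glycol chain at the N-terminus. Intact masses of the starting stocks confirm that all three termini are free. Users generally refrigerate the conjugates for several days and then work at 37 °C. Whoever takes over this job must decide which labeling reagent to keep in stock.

1. Test every protein against several reagents, because conversion, selectivity and lifetime change with the pairing. Include two 2-pyridinecarboxaldehydes (2-PCAs), a triazolecarbaldehyde and an oxazoline. Proline at position two rules out the first two classes, and oxazolines also modify lysines.
2. Incubate 50 µM protein with 100 equivalents in pH 7.5 phosphate at 37 °C for 23 hours, giving a common starting point.
3. Take mass spectra on both sides of a 24-hour dialysis at 4 °C to reveal which adducts persist. Divide singly labeled intensity by total intensity, including unmodified protein, and list multiple labeling separately.
4. Where extra labels remain, map the single-label product by digestion and tandem mass spectrometry, or drop that reagent. Even 2-PCAs can leave lasting adducts at nonterminal, non-lysine sites, at an unknown frequency, and mass alone cannot locate them.
5. Track conjugates for up to a week at 4 °C and 37 °C under dialysis, since reattachment hides loss. Some lose half within days even when cold.
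6. Stock whatever leaves the most correctly placed single label at use. Share one reagent only if all three proteins pass.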